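When two things can each sustain a result, taking one away tells me too little about its importance. I've met this twice in today's reading. Non-replicating HIV particles ordinarily need a small stabilising molecule, IP6, to make DNA once opened. Opened very gently, they manage without it, possibly because remaining membrane holds the core together.

And mammalian cells missing the sorting factor AP-1 still empty their Golgi of cargo promptly, because tubules pulled along microtubules carry it off instead. Anyone timing only the exit would dismiss AP-1, just as anyone counting only DNA would dismiss IP6.

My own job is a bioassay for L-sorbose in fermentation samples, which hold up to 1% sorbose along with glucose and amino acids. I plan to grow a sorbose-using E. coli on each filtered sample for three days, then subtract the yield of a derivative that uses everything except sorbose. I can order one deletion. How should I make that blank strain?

Yield is another total that conceals its sources. If I remove the sorbose transporter, other importers could do for my blank what the tubules do for the Golgi. I'd subtract real signal and report too little sorbose. And a sorAM transporter mutant can grow on 1% sorbose, probably by way of other phosphotransferase systems.

So I'll order an in-frame deletion of sorE, the reductase gene, which stops growth on sorbose and spares growth on glucose. With only one strain behind that claim, I'll confirm it over 72 hours using washed cells. I also need a separate sensitivity test, because sorbose can depress this mutant's growth, which would inflate my estimates. I'll grow it in broth from zero to 1% sorbose, look for a range where it is unaffected and the parent still gains, and dilute samples into that range.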